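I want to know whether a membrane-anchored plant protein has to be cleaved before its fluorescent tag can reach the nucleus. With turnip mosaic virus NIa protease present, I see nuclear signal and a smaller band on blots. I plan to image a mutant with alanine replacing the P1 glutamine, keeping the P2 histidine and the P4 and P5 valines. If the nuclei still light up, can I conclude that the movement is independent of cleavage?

**Best answer:** Not yet, because your mutant might still release the tagged fragment. Read its site with the cut displaced a residue or two each way. One step upstream, the P5 valine occupies P4 and your added alanine occupies P1′, satisfying two strong preferences of the enzyme even without glutamine. Since that register fits, replace both the P2 histidine and the P1 glutamine with alanine, and recheck the registers. This escape route is probable rather than proven, so interpret your images only after a blot shows no cleavage products.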